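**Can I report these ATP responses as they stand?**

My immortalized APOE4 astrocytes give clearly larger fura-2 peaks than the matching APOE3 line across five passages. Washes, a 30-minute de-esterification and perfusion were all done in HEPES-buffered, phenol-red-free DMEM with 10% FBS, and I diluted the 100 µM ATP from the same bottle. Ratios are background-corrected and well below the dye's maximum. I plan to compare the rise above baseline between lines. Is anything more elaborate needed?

**Best answer:** Your planned comparison is fine. Trouble arises with these cells when they are washed into serum-free saline or lipoprotein-deficient medium, because APOE3 peaks can rise to APOE4 levels within minutes and conceal the difference. Your washes, perfusate and ATP all contained 10% FBS, so the cells were not deprived of serum when measured.

Average peak minus resting ratio for each line within each passage, then compare the lines with passages as your replicates. Report that the APOE4 line responds more strongly under these conditions, and state the recording medium.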